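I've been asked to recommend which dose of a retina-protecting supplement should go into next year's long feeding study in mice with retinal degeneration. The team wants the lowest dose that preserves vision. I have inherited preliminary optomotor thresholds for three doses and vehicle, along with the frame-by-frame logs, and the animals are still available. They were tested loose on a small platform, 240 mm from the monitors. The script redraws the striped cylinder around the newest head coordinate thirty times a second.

If I simply plot these thresholds against dose, I could end up choosing a dose partly by how jumpy the mice were. The script sends every head movement straight to the display. That makes stripes balloon on one side, which a mouse may treat as something rushing at it. It ducks, the cylinder moves again, and it ducks again. This could pull thresholds down, and I can't assume it cancels across doses, since mice that see better might react more.

The evidence for this loop is slim, and the size of any bias is unknown. I'll start by overlaying the head and center logs, looking for alternating shifts and jerks. Smoothing the old files won't undo what the animals saw, so affected sessions will need repeating.

The main job is to make the cylinder more sluggish. I'll set its center to the average of the last 20 head positions, starting with a buffer full of the first good coordinate. Rotation stays untouched, and I'll score head angles that haven't been through this average. A One Euro filter is tempting, but it relaxes just when the mouse darts. A dead zone would let the dart through too.

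Then I need live mice, since a replay can't flinch. I'll stretch the window bit by bit until the bouts are gone, and use that setting for every dose and vehicle. If anyone changes the code, frame rate or latency, I'll check again.

Can I afford the lag? A 12 mm offset divided by 240 mm is about a 5% frequency error, lasting only until the mouse settles. I can accept that.

For retesting, I'll use 12°/s rotation and count the fraction of frames with head velocity within 9°/s of it. I'll subtract stationary trials scored against that same trace, fit a logistic to the downslope, and take its half-maximum. Healthy C57BL/6 mice should come out near 0.4 cycles/degree. Then I can compare each dose with vehicle and make my recommendation.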